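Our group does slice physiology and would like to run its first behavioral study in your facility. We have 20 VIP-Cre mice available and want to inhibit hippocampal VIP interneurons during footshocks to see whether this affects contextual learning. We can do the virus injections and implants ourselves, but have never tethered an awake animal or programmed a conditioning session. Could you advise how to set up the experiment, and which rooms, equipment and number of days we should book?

I'd use contextual fear conditioning, with ten mice receiving a Cre-dependent inhibitory opsin such as eArchT and ten a fluorophore, bilaterally in dorsal CA1. Confirm silencing and check rebound in slices first.

After three to four weeks of expression, book five days in a handling room for tethering habituation, then four consecutive days in the conditioning room. Reserve a shock chamber, distinct novel box, freezing software, a TTL-triggered 561 nm laser, rotary joint, bilateral cords and power meter. Add an earlier day with staff to program the session, practice tethering and check that light alone causes no freezing. Confirm your animal protocol covers shocks.

Allow three minutes of exploration, then give three 2-second, 0.5 mA shocks a minute apart. Deliver 5 to 10 mW around each shock, ramping off. Test for five minutes, tethered without light, and score blind.

Recall might require the same inhibition again. This varies between circuits, so check with light off, on and off (two, three and two minutes) in both boxes. Counterbalance the three tests across days two to four.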